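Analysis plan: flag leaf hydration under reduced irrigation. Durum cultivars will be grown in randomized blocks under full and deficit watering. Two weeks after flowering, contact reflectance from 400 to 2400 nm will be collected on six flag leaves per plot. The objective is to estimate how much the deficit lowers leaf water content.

Each leaf will be read on both surfaces. Undersides should appear wetter on indices contrasting near-infrared with 1600 nm, being brighter in the former and darker at the latter. Because the strong water bands favor the upper surface, we will treat this gap as bias, probably structural or compositional. Each index will be modeled on surface, watering and their interaction, with leaves nested within plots. Our primary outcome will be equivalent water thickness from PROSPECT inversion. Its apparent freedom from surface bias rests on limited evidence and will be tested identically.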